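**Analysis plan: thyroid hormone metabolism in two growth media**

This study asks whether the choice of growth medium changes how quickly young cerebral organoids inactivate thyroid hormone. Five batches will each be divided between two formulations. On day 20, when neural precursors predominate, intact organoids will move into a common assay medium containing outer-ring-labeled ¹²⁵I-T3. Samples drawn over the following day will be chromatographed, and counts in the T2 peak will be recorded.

We will analyze the medium samples as collected. At this stage, sonicates are needed when the aim is to detect deiodinase-2, because T3 made from T4 may never appear outside the cells. Here the substrate is T3 and the enzyme is deiodinase-3. Young organoids do release the resulting T2, so intact cultures suit the question.

The T2 share of total counts will be corrected against organoid-free wells incubated for the same time. Release will be calculated as corrected share × total pmol T3 ÷ (mg protein × hours). No doubling applies, because removing an inner-ring iodine leaves the outer-ring label on the product. Only the linear part of each time course will be used, and organoid age and T3 concentration will be identical across groups.

Wells will be averaged within each batch and formulation. We will report the mean of the five paired differences with its 95% confidence interval. Since T3 must enter cells before it is degraded, any difference will be described as a change in inactivation by intact tissue, reflecting both uptake and enzyme activity.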